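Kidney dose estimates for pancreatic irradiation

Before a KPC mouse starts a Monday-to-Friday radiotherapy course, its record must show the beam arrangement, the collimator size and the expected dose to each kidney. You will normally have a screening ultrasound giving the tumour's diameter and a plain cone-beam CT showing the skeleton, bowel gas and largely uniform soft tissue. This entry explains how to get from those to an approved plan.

Inject Fenestra LC intravenously about 24 hours before a new planning scan, because kidney dose depends on where you draw the target.

1. Start with the supplier's dose and wait the full day. Although this is a liver agent, it gradually builds up in these fibrotic tumours, whereas a one-hour scan mainly shows vessels.
2. Acquire 1440 projections at 60 kV and 0.8 mA. Log roughly 6 cGy, since imaging adds dose.
3. Find the blotchy mass and separate it from liver and spleen anatomically, since parts of it can equal liver in brightness.
4. Include its dark patches, because omitting them shrinks the field and makes kidney sparing look too easy.
5. Compare the outline with ultrasound, as support for this technique is limited and diseased pancreas might also enhance. Then place the beams and calculate kidney doses.
6. Inspect each day's scan before reinjecting, because one dose can persist for six days or more.
7. In a pilot mouse, stain for γH2A.X an hour after 4 Gy. Positive tumour and negative kidney confirm the aim.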